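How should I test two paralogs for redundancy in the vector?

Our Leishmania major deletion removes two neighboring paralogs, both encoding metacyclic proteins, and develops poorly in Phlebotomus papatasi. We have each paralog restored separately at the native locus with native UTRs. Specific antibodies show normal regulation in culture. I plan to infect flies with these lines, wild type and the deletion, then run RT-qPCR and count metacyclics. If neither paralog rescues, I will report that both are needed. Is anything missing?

All your protein evidence comes from culture, while your phenotype is scored in flies. In L. major, add-backs built like yours can be regulated normally in culture and make transcript in the vector, yet show no detectable protein there. This is known for only two proteins at one locus, so check yours directly. Otherwise, two failed rescues could lead you to reject redundancy without having supplied either protein in the gut.

1. Add a line with the intact two-gene locus restored. Keep it in one piece, because putting genes back on separate constructs can fail to rescue.
2. For each line, feed flies 10^6 early log-phase promastigotes per ml of heat-inactivated rabbit blood. Keep the flies at 26°C.
3. Make midgut smears on day 12 and fix them in 100% methanol.
4. Permeabilize with 0.2% Triton X-100 in PBS, block, and apply primary and then fluorescent secondary antibody. Process both single-paralog lines, wild type, the deletion and the intact-locus line together.
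5. Record stage as well as signal. Score a cell as metacyclic if its body is under 14 μm and its flagellum is at least twice the body length.

Do not substitute culture in 5% sucrose for the flies, as it does not reproduce the known loss of protein.

Read the controls first. Wild type and the intact-locus line should develop and stain, and the deletion should be unstained. If they fail, fix the assay.

Then take each paralog that fails to rescue. If metacyclics are common but unstained, try another construct first. If metacyclics are scarce and protein is undetectable, leave its sufficiency unresolved, since the construct may have failed or the cells may have stalled before the expressing stage. If its protein is normal, call it insufficient alone. Report that both paralogs are needed when each shows normal protein in the gut and only the intact locus rescues.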